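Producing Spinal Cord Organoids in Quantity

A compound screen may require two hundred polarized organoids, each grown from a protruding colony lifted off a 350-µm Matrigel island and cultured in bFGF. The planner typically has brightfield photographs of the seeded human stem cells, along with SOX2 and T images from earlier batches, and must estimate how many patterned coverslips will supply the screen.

Begin induction while most islands are half covered or somewhat more, with matrix still visible. Most colonies should then protrude after three days of 10 µM SB431542 and 3 µM CHIR99021, whereas filled islands chiefly produce domes.

Divide the colonies required by the protrusions per coverslip, counted in confocal side views, and allow for later losses. Counting colonies with SOX2 centers and T rims can overestimate supply, because domes usually qualify too. This guidance rests mainly on one cell line, so pilot several starting coverages before scaling up.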